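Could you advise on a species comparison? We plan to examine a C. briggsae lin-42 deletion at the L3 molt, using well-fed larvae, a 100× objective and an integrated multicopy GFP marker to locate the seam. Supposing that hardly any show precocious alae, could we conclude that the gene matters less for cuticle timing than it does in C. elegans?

Every animal behind that claim would contain a tool operating inside the cells of interest. Such tools can alter what living cells do, so the apparent natural state is really a treated one. In mice, for example, strong expression of a slow calcium sensor in certain hippocampal neurons makes them more excitable, changing the activity it was installed to record.

Your sensor is the seam marker, and the activity is cuticle synthesis. If the marker suppresses early alae, you would mistake a transgene effect for evolutionary divergence.

In C. elegans lin-42 nulls, the standard seam marker scm::gfp almost wipes out precocious alae, whereas an elt-5 mCherry reporter spares them. Both are hypodermal, so expression pattern is no guide, and each reporter needs its own test. For C. briggsae this is only a suspicion. To settle it, raise marked and unmarked mutants together, verify staging by following individuals through their molts, and score about 20 each by DIC for absent, partial or complete alae. Base the species comparison on the unmarked animals.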